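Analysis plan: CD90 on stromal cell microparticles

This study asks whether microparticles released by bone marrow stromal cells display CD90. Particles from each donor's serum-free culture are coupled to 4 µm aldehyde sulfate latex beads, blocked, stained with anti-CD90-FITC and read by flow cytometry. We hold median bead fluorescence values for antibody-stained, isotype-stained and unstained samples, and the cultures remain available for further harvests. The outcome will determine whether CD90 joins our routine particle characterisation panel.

Calling any shift above isotype positive could mistake antibody sticking to particles for CD90. We will therefore stain equal amounts of identically processed microparticles from confirmed CD90-negative cells with the same antibody and concentration. Detection requires that test minus negative particle fluorescence consistently exceed the variation among negative preparations. Otherwise, we will report no specific staining detected.

We will also test the antibody on blocked, particle-free beads, since labs differ on whether blocking suffices. If background persists, we will try staining and washing before coupling, retaining the negative particles with either order.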